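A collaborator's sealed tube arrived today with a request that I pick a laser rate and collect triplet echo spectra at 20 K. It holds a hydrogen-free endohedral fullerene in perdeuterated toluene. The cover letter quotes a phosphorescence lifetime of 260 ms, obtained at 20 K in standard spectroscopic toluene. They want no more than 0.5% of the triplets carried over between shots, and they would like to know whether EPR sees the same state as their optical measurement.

Both requests depend on the lifetime in the glass I actually have. Their 260 ms means a total rate of just 3.8 s⁻¹. Because 1/τ = k_intrinsic + k_matrix, a solvent channel worth about 1 s⁻¹ would be a large share, and deuteration can weaken it. Having no hydrogens does not protect the molecule. With few efficient decay routes of its own, it leaves room for the surroundings to compete.

My working assumption is therefore an increase of about a third. Scaling by 1.3 to 1.4 gives approximately 340 to 365 ms. Support for this range is narrow, so I will use it only to design the first measurement.

For r = 0.005, the condition f ≤ 1/[τ ln(1/r)] becomes f ≤ 1/(5.3τ). Their number would allow about 0.7 Hz, while my upper estimate allows about 0.5 Hz.

Before collecting spectra, I need an echo-versus-delay curve. A rate of 0.25 Hz leaves room to follow it for 2.5 s, more than five of the longer lifetimes. I will treat the early polarization decay and the later absorptive tail separately. As long as spin–lattice relaxation is much quicker than the tail, the tail's time constant is my τ.

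That value sets the final rate. I will accept it once running half as fast reproduces both the amplitude per flash and the fitted decay.

If I find a lifetime well above 260 ms, that alone will not indicate a different state. I will ask for phosphorescence in perdeuterated toluene at 20 K so that we compare like with like. To establish an isotope effect, we would need both solvents degassed and frozen the same way, and would calculate Δk = 1/τ_H − 1/τ_D. My report will state the matrix and its isotopic composition beside every lifetime.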